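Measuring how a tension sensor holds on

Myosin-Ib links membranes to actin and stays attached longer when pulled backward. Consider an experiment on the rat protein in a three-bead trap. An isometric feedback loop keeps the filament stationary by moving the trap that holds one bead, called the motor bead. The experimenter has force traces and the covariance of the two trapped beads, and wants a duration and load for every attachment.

Most people would first mark each covariance dip as an attachment and throw away the shortest as noise. Yet with feedback running, covariance may jump up for less than about 5 ms while the head remains bound. Demanding complete recovery to the unbound level does not screen out these jumps. Nor does deleting small pieces restore the original lifetime. Early pieces also appear too weakly loaded, because the baseline following them still contains the motor's force.

Repair the event list first. Establish the resting motor-bead force and its scatter from long unbound intervals nearby. Then, for a covariance window W, close each gap that is briefer than 2W and in which force fails to return to rest. A gap that meets only one condition stays open.

Next remove events below 2W, and fit rates with that cutoff. To obtain load, trim 2 ms from either end, average the force, and subtract the relaxed level following the last release.

These jumps are known from cardiac myosin, and their cause is unsettled. Look for covariance peaks during sustained force. If your motor shows none, no repair is needed.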